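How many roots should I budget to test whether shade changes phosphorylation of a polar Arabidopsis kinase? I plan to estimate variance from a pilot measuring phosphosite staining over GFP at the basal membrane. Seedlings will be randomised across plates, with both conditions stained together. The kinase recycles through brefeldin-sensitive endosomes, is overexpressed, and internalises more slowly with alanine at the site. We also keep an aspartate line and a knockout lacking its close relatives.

Best answer: Batch variation is the usual worry, but you have dealt with that by randomising and staining the conditions together.

I'm more concerned that you have chosen the measuring region by total protein while measuring a subset. If molecules are modified as they move on, their main address can hold almost none of that subset. Replication then just gives a more precise estimate of background.

Your alanine variant hints that phosphorylation goes with leaving the membrane. The pilot could give you the variance of noise, and the full experiment could report no shade effect whatever shade does.

For this kind of kinase, the bright wild-type membrane can stay unstained, probably because the phosphorylated form is transient and internal. Build the pilot around that. Split each light condition between solvent and 10 µM brefeldin A for 30 minutes, and score interior and membrane separately. Look for GFP-associated internal staining that is absent from identically treated alanine and knockout roots. The drug could itself induce phosphorylation, so limit conclusions to the treated pool.

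Also blot the aspartate protein beside wild-type, dephosphorylated and alanine forms. Some specific antibodies bind the mimic well, and because phosphatases cannot undo it, membrane staining in that line would argue against poor penetration in wild type.

Repeat the pilot in independent runs, and calculate your sample size from the validated internal signal.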